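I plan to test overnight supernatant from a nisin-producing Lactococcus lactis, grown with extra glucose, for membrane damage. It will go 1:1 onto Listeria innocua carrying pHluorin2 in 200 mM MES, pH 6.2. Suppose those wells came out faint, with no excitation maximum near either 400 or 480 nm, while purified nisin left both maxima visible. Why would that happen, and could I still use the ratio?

Lactate-rich supernatant at around pH 4–4.5 can do exactly that, even in your buffer, and the ratio then stops reliably reporting damage. The mechanism is unsettled. Acid and lactate may act jointly, or, in an untested explanation, nisin pores may admit acid that quenches the protein.

Either way, titrating the supernatant to pH 6.2 with 1 M NaOH before adding cells preserves both maxima. Also excite at 440 nm, keeping emission at 520 nm, and use the ratio only when that signal is below the average of the other two. Keep any sample that fails and rerun it at pH 6.2.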